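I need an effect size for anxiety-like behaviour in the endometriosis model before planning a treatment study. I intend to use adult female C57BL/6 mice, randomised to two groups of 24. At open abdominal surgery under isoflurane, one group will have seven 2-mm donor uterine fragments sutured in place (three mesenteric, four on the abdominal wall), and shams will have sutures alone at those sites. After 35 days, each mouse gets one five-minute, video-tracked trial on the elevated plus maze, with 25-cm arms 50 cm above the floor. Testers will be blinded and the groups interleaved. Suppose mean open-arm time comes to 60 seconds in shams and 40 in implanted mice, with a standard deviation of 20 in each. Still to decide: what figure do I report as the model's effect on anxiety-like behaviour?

My first thought is whether implanted mice might avoid the open arms simply because moving hurts. To explain the whole result, discomfort would have to curtail exploration enough to remove a third of open-arm time. By 35 days the incisions have healed, and walking along a 25-cm arm asks little of a mouse, even one with abdominal tenderness. Modest slowing also needn't change how time is divided between arms. I think that explanation is unlikely, and the tracking already provides distance and closed-arm entries to report alongside the result.

I also wonder about lasting effects of surgery, but the shams share the anaesthetic, laparotomy and sutures, so the comparison isolates the added tissue. Their 60 seconds is a fifth of the trial, leaving room to detect a fall. If persistent lesion pain makes the mice more anxious, I count that as part of the model's effect.

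I would report 20 seconds less open-arm time than sham (95% confidence interval about 8 to 32 seconds), a 33% reduction, indicating increased anxiety-like behaviour. That gives Cohen's d of 1.0, with an interval of roughly 0.4 to 1.6. For the treatment study, I would remember that 1.0 represents complete reversal, while reversing half the deficit gives 0.5.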